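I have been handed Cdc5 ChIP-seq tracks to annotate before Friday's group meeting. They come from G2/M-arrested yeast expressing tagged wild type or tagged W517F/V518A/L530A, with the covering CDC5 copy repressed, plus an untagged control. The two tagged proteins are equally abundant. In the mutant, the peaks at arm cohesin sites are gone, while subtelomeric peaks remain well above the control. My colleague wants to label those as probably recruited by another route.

A hasty label could mistake leftover docking for a second pathway. That happens with the pincer-only allele, H641A/K643M, which leaves the peptide-binding cleft intact and keeps half or more of the signal at cohesin. Our strain, however, carries W517F/V518A/L530A. Its cleft is already disrupted, and the empty cohesin sites show me that docking has failed, so I have no reason to request another allele. I will calculate (mutant − untagged)/(wild type − untagged) from each peak's input-normalized signal and label the persistent subtelomeric peaks as my colleague suggests.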